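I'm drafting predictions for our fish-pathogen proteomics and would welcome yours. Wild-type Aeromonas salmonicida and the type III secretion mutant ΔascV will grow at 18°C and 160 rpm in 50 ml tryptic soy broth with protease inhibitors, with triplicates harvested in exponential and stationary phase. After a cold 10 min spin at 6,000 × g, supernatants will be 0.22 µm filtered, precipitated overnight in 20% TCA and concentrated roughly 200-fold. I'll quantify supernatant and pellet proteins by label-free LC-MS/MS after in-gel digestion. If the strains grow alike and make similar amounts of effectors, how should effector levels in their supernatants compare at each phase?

AscV is an essential inner-membrane component of the type III export apparatus, so the mutant can make effectors but cannot export them by this route. With similar growth and production, supernatant levels should mainly reflect export.

One concern is that broth without host cells might leave the wild-type system closed. Low calcium or cell contact can enhance secretion, but erasing the difference would require export to be negligible beside background leakage. Even basal secretion should be visible after 200-fold concentration, and 18°C favours retention of the heat-labile virulence plasmid.

Lysis could also release effectors from both strains, particularly in stationary phase. It would have to rival active secretion to hide the contrast, which is unlikely in healthy cultures harvested gently. Cytoplasmic proteins in the same dataset will indicate its extent. Secreted proteases could likewise erode the late signal, although the inhibitors and cold handling should limit this.

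Effectors such as AexT, AopH, AopO and AopP should therefore be markedly more abundant in wild-type supernatants in both exponential and stationary phase, with only traces or none detected from ΔascV. The gap may narrow in stationary phase as leakage accumulates, but its direction should hold.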